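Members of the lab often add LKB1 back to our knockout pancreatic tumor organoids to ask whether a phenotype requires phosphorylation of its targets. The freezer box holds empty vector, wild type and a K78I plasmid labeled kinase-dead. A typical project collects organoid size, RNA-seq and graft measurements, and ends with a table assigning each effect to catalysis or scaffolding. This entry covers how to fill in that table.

1. Obtain D194A and express it alongside the other constructs at equal protein levels. It is inactive and transcriptionally resembles the knockout, whereas K78I keeps around 10% activity.

2. Blot for phospho-SIK against vector, including wild-type lysate diluted in knockout lysate to below 10%. Residual activity varies, and an insensitive blot hides it.

3. Compute (mutant − vector)/(wild type − vector) for every readout, using log expression for clearly LKB1-responsive genes. Keep readouts separate, because K78I can look null for tumor growth while restoring transcription and anti-PD-1 sensitivity.

4. Enter "supports kinase independence" only when both mutants rescue. Enter "low activity probably suffices" when just K78I does, and "probably needs more activity" when neither does. Relying on K78I alone inflates the scaffolding column.

5. Check localization and STRAD and MO25 binding whenever a mutant fails, because structural damage can remove scaffolding too.

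6. If you lack D194A data, label K78I hypomorphic, list what it restored and leave the mechanism open. A split outcome is consistent with differing thresholds but cannot exclude scaffolding.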